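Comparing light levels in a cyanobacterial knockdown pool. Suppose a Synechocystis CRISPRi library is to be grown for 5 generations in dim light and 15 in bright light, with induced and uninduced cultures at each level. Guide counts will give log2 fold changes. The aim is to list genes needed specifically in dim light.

A quick per-generation list could mistake screen length for a light requirement. In Streptococcus pneumoniae CRISPRi pools, fold changes do not scale linearly between 7- and 14-generation conditions, though whether Synechocystis follows suit is an open question.

Equalize generations where practical. Otherwise, plot bright against dim values, and divide only if well-covered guides lie straight with slope near three. If they don't, harvest one light level at both durations, handled alike. Preserve a mismatch that disappears in this control. For one that remains, rerun matched or try cyclic LOESS curve alignment, then confirm correction-dependent hits individually.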